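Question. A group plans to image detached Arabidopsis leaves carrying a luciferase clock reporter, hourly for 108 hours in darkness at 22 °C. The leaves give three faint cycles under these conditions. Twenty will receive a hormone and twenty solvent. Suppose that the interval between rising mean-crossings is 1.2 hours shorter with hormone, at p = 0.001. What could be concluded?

Model answer. The p-value describes variation among samples under a single analysis. Whatever that analysis contributes is held constant, so the result can look firmer than it is. Brain imagers meet this when a denoising program starts from a random seed: resampling participants from one run conceals differences between runs that can reverse a ranking of methods.

Here the fixed choice is the rising crossing. In weakly rhythmic cultured cells, rising and falling crossings can give significant effects in opposite directions, probably because the wave changes shape as it goes. Leaves may behave likewise, although that needs checking. The error could have either sign, so the group could conclude that the rises are closer together, but not yet that the clock runs faster.

Rerunning this calculation would return the same number, so they must change the estimator. Using hours 24 to 96 of each detrended trace, they should fit a damped cosine and separately time peaks, troughs, rising crossings and falling crossings. They should test each by permutation, with Bonferroni correction, and report all five differences. A common direction supports shortening, an effect in one alone is tentative, and opposing significant effects leave the matter unresolved.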